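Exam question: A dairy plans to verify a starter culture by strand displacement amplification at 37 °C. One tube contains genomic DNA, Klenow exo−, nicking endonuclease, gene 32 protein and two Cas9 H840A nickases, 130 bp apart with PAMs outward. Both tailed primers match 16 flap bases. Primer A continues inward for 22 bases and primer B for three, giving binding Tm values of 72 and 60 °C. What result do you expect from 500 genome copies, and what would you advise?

Model answer: The scheme requires each primer's product to become the other's template, although both ends of the target are covered by protein. If copying cannot pass through a covered region, only the uncovered part of a priming site is handed on. A cycle needing two primers then breaks at whichever has too little left.

Both primers can start on their own flaps. Klenow, however, is thought to halt where the opposite Cas9 begins. B's product still offers A 22 bases, but A's product offers B just three. One good primer cannot sustain exponential growth, so I expect some linear copying and a weak or absent signal. The dairy might reject the correct culture.

B's 60 °C is the wrong number to consult, since it comes mostly from the flap segment, whose Tm has little influence. Each 3′ overhang must independently have a predicted Tm above 50 °C, an empirical requirement in the presence of duplex-weakening gene 32 protein. I would verify this for A's 22 bases, and extend B inward until its overhang also qualifies, usually at 15–25 bases.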